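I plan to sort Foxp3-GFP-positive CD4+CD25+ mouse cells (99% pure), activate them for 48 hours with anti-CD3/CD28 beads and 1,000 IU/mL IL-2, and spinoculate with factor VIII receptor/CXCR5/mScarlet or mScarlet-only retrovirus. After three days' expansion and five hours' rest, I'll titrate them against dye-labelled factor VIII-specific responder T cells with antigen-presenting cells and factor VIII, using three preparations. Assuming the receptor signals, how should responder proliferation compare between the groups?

The first thing I would weigh is whether conventional T cells left after sorting could overtake the culture, since they respond well to beads and IL-2. You start with at most about 1% and culture for only five days. Even if they gained two or three extra doublings, they would reach roughly 4–8%, and becoming half the culture would take nearly seven. Sorting on Foxp3-GFP excludes most activated CD25-positive effectors, and high IL-2 supports the Tregs well. Both groups also come from the same sort, so this is unlikely to change the comparison. Reading GFP among mScarlet-positive cells on the assay day will confirm it.

Recent bead activation matters a little more. Five hours' rest will not make the Tregs quiescent, so the mScarlet-only cells should retain some nonspecific suppression. That could compress the difference at high Treg numbers, but it should fade with dilution, whereas the receptor-bearing cells receive continuing stimulation from factor VIII. Your titration covers this.

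I would expect responders to proliferate least with the factor VIII receptor/CXCR5 Tregs, more with mScarlet-only Tregs, and most without Tregs. Suppression should be dose dependent in both groups, with the clearest separation at intermediate and low Treg-to-responder ratios and possible convergence at the highest. The advantage would most plausibly come from antigen recognition, since CXCR5 has little homing work to do in a well.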